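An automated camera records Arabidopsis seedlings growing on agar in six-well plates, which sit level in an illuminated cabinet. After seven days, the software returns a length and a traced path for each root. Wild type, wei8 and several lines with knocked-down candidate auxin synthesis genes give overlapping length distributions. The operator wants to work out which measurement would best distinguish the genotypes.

Switch to vertical plates, with three days dark and then four continuously lit. A trace reflects both genotype and growth conditions. Level plates leave weak auxin deficiency largely hidden, so reanalysis gains little. The upright regime gives even wei8 the disturbed gravitropism and degenerating meristems associated with wei8 tar2.

A wandering root gains length L faster than depth D. Therefore, calculate D/L, which falls from one as growth strays from downward, and inspect the tips. The enhancement is unexplained and thinly documented, so verify that wei8 separates from wild type before ranking knockdowns.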